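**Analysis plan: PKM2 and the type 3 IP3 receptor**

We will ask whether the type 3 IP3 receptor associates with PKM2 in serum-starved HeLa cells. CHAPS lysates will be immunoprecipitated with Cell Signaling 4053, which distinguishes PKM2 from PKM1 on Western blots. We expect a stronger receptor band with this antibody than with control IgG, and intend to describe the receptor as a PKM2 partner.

Receptor bands arise when the receptor accompanies anything held on the beads. In these lysates, 4053 captures PKM1 and brings down IP3 receptors even without PKM2, so enrichment over IgG cannot identify the isoform.

We will therefore process wild-type and PKM2-knockout cells that retain PKM1 side by side. Each pulldown will use 1 mg of lysate in 1 mL, rotated overnight at 4 °C with beads carrying 0.6 µg of antibody or IgG. Eluates and 10 µg inputs will be blotted for PKM2, PKM1 and the receptor, with selective isoform antibodies on duplicate membranes. Eluates will be probed for PKM1 even if inputs show none. We will also compare input PKM1, since a rise after knockout may exaggerate cross-capture.

Receptor persisting above IgG in the knockout will leave the isoform unresolved, without excluding PKM2, and we will then try another antibody validated by knockout immunoprecipitation. We will name PKM2 only if the receptor disappears from the knockout pulldown while remaining in its input.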